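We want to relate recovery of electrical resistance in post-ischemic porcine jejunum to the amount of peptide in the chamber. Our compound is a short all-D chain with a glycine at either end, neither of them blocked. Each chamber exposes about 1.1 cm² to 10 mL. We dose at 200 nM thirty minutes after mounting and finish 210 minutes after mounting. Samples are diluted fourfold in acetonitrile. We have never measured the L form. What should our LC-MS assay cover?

Design it to quantify a small remnant of the dose. The label "all-D" suggests near-complete survival, but achiral glycine leaves both ends vulnerable to brush-border trimming. The gain over the L form may be merely twofold.

With no L half-life to double, use 80 minutes for the D compound. Counting from dosing, your incubation lasts 180 minutes, so the predicted concentration is 200 × 2^(−180/80), about 42 nM. Half-lives of 40 and 160 minutes bracket this at roughly 9–92 nM, or 2–23 nM in the vial. Prepare standards from 0.5 to 60 nM as injected.

Include fragments missing the first glycine, the last, and both. Even L-form data would not reliably tell you which will predominate.

Because other groups' findings are inconsistent, verify the estimate in one pilot, sampling every 30 minutes from dosing. Calculate −0.693 divided by the slope of ln(concentration) versus time, provided the plot is linear, and confirm that fragments emerge.

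Finally, test the main fragments alongside the parent for effects on resistance. They could inhibit it, although their importance at naturally formed levels is uncertain.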